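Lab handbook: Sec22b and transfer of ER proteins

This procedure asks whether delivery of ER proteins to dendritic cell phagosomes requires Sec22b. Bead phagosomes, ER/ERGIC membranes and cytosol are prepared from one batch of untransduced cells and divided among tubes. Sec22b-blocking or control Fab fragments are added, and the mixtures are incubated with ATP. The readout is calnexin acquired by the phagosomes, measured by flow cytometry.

1. Use the ordinary comparison between blocked and control tubes. Extra imaging is needed when living cells receive Sec22b shRNA, which can deplete IRAP/syntaxin 6 storage endosomes while ER and lysosome stains stay normal. Because IRAP loss independently quickens phagosome maturation and harms cross-presentation, those experiments require both markers plotted against Sec22b per cell. Here, all tubes share material from the same untransduced cells, so no knockdown has altered their endosomes.

2. Include a tube kept on ice and one depleted of ATP. These estimate the calnexin already present or merely stuck to phagosomes.

3. Wash and stain all samples together, then gate on single beads. Free membranes and clumps would distort the signal.

4. Subtract the ATP-depleted median from each reaction's median, and divide the blocked value by the control value. This gives the fraction of transfer remaining.

5. Repeat with independent preparations, since tubes from one batch are only technical replicates. Read a consistent decrease as evidence that Sec22b supports ER protein transfer in this assay.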